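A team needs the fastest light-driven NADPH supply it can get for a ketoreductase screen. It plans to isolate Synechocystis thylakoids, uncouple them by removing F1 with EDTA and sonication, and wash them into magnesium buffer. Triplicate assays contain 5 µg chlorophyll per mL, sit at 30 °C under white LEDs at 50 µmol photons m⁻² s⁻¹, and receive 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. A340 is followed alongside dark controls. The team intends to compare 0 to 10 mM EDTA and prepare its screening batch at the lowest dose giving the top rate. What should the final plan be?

Removing F1 speeds electron transport only when the proton gradient is holding it back. At 50 µmol photons m⁻² s⁻¹, with much of the phycobilisome antenna probably washed away, photon supply is a likelier limit. Isolated cyanobacterial membranes also tend to be leaky already, so uncoupling may offer little.

The rest of the assay raises few concerns. Ferredoxin, reductase and NADP⁺ are generously supplied, the dilute suspension should shade itself little, and the magnesium wash deals with residual EDTA. Dark controls account for light-independent changes in A340.

The weak point is the zero-EDTA reference, which is apparently sonicated and washed like every other sample. Sonication opens the lumen and can release plastocyanin and cytochrome c6, the soluble carriers between cytochrome b6f and photosystem I. It may also damage water oxidation. Nothing added to the assay repairs either loss. The series could therefore yield a convincing best dose while every member is slower than the starting membranes. How much carrier survives the initial cell breakage is uncertain, but further disruption risks costing more than uncoupling returns.

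The final plan should include a portion of the same preparation that receives neither EDTA nor sonication, and should run the comparison at equal chlorophyll under stronger light, raised until the rate levels off or stops being sustained for the length of a screen. The screening batch should be used at that intensity and left untreated unless a stripped preparation beats it by more than the replicate scatter.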